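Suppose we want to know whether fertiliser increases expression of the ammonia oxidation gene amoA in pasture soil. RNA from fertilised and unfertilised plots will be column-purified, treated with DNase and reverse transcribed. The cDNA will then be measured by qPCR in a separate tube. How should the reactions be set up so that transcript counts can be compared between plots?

A count comes from comparing a sample's Ct with standards. At near-perfect doubling, a delay of d cycles confined to the sample divides that count by 2^d, so three cycles hides about an eightfold difference.

Purification does not guarantee the earliest attainable Ct. In one-step norovirus assays of at least one column-cleaned water concentrate, T4 gene 32 protein gains several cycles, while BSA alone gains no more than about one. Laboratories disagree about the benefit, and some DNA qPCR assays show none. For two-step soil work, it is therefore a candidate to test.

Spike equal amoA RNA, well above the native level, into soil extract and clean water before reverse transcription. Run triplicates with and without the protein, borrowing 25 ng/µL as a starting dose and testing each of the two reactions separately. Include unspiked, no-template and no-RT controls.

Any boost given only to samples would multiply their counts, so RNA standards must receive identical treatment. Keep the protein in whichever step restores detection or lowers the soil Ct beyond replicate scatter. If neither does, omit it and dilute or repurify extracts that trail the water.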